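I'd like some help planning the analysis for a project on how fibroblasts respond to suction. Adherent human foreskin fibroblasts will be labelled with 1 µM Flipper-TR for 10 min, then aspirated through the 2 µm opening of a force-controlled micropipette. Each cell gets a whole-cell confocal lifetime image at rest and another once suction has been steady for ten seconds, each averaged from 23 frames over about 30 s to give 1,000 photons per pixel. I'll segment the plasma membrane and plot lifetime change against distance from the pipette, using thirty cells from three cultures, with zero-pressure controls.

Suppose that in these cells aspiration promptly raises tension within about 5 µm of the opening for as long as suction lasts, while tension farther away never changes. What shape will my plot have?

Each image takes about 30 s, long enough for a membrane probe to diffuse several micrometres, so you might wonder whether a 5 µm zone would smear out. That would require the dye to remember where it had been. Flipper-TR reports the lipid packing around it at the moment it emits, so a molecule leaving the stretched region simply reports its new surroundings. The tension pattern also holds throughout acquisition, so the 23 frames all sample the same profile.

Your plot should show a positive lifetime change near the pipette, falling to zero at roughly 5 µm and staying flat beyond that. Higher tension generally lengthens Flipper-TR lifetime in cell plasma membranes, and optical blur will soften the boundary by only a few tenths of a micrometre. Zero-pressure controls should stay near zero throughout.

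Expect a modest rise, roughly a tenth of a nanosecond depending on suction. That is comparable to single-pixel noise at 1,000 photons, so pool pixels into rings about 1 µm wide for each cell, then average across cells, keeping track of culture.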